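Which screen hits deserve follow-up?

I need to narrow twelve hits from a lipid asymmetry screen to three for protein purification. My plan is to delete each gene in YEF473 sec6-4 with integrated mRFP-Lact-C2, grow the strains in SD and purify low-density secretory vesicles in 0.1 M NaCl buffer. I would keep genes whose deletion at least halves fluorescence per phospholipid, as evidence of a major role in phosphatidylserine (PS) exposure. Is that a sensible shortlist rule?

Add a cho1Δ preparation, grown in the same medium, before you set any threshold. That strain has no PS, yet in SD its vesicles retain something like two-thirds of the parent's signal. A deletion that abolishes PS exposure could therefore fail your rule, and you might discard all your best genes.

If the strains tolerate 2 h at 37°C in YPDA, validate them there, since the background is only a fifth to a quarter as large. Keep cho1Δ in that run too, with 1 mM ethanolamine if required, and supplement the other cultures to match. Make sure the parent separates cleanly from it in repeat preparations.

If you are tied to SD, also run the parent with the binding-defective Lact-C2-AAA probe. Should the two negatives be similarly high, try subtracting cho1Δ, though nobody can yet say how accurate that is, and it inflates relative error. Should they differ, score the hits against both.

Abandon the halving rule, and shortlist the deletions that consistently come closest to the PS-free reading.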